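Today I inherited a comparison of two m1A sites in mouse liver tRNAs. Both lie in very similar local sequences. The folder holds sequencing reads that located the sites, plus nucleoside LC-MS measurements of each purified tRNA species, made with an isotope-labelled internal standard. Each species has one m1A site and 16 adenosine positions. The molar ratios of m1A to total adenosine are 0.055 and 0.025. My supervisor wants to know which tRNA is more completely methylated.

My first question is where these ratios came from. Had they been reverse transcription stop and mismatch frequencies, I could not rank the sites. A reverse transcriptase can pass m1A and put in the correct base, and similar surroundings do not guarantee that this happens equally often. A heavily methylated position can then look sparsely methylated.

Here, though, sequencing only located the sites. The amounts came from mass spectrometry of digested RNA, so no polymerase had a chance to miss anything. Each tRNA was purified separately and has just one site, which means that digestion has not pooled different positions. I can compare the values directly.

Occupancy is the measured ratio multiplied by the number of adenosine positions. For the first species, that is 0.055 × 16 = 0.88. For the second, it is 0.025 × 16 = 0.40. The gap comfortably exceeds the roughly 10% error I expect from this assay. I will report that the first tRNA is about twice as methylated, with no additional calibration needed.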